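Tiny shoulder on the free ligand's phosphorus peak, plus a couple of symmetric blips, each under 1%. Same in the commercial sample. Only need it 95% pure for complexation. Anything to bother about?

No, nothing there should hold up the complexation, so use it as it is.

The symmetric blips are almost certainly carbon-13 satellites, about 0.55% each per coupled carbon, and they belong to the ligand itself. They sit slightly upfield of center because of the isotope shift, so one line of a closely spaced pair often merges with the main peak and looks like a shoulder. Imperfect shimming can also give a shoulder. Seeing the same features in the commercial sample fits either explanation.

The spectra you already have will cover the checks that matter for 95% purity:

1. Look for the phosphine oxide, typically at +20 to +45 ppm for aryl phosphines and often further downfield for alkyl ones. A percent or two is usually harmless.
2. Check the proton spectrum for solvent, water and grease, which add weight without showing up in the phosphorus spectrum.

If you're curious, reshim and rerun with the spinner off. Spinning sidebands and shim artifacts will disappear or change, while satellites stay put. Should you ever need a purity figure, use inverse-gated decoupling with a delay of five times T1, which can mean a minute or more for a triaryl phosphine.

Degas the solvent for the complexation, since the ligand oxidizes more readily in solution than as a solid.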